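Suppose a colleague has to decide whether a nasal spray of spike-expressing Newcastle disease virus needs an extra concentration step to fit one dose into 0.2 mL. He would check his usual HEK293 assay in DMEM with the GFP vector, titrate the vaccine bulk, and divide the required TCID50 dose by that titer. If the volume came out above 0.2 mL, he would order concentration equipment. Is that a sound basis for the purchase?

**Review**

It is not, because the calculation starts from a low titer. The spike vector reads lower on HEK293 in DMEM than on Vero in VP-SFM. The GFP vector reads similarly on both, so passing that check cannot validate the vaccine measurement. An underestimated titer inflates the dose volume and could prompt an unnecessary purchase.

He should hold the order and titrate the bulk itself on adherent Vero in VP-SFM with 1 µg/mL trypsin, scoring on days 4 and 7. He should then base the purchase on the required dose divided by the Vero Spearman–Kärber titer.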